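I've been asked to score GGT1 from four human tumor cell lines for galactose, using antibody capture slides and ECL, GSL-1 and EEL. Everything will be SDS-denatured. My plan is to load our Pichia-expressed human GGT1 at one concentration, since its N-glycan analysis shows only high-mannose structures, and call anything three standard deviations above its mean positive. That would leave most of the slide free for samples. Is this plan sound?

I should spend the first slide testing the yeast protein against each lectin, and set no cutoff until I have the answer. All three lectins can bind denatured GGT1 from Pichia X-33 on these arrays, despite that glycan profile. It can give a stronger signal than galactosylated GGT1 with ECL, and with GSL-1 as input rises. My plan could therefore score a truly galactosylated line as negative.

I can't assume that our batch will bind, either. Reports from different labs are mixed, and strain or lectin lot may matter. The lectins might be recognizing high-mannose glycans, O-linked sugars or something carried over from the yeast, but I can choose a control without knowing which.

For each lectin I'll lay out the yeast GGT1, a known positive and buffer alone, all in triplicate. I'll use three inputs covering the range of my lysates, since one concentration could mislead me. Parallel wells will get an antibody probe so that I can confirm equal capture. To pass, the yeast protein must remain at background while the positive binds.

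Where it fails, my first candidate will be cell-line GGT1 treated with β-galactosidase for ECL, or α-galactosidase for GSL-1 and EEL. I'll verify that the digestion worked and put that material through the identical layout. Only after a control passes will I use its replicate mean plus three standard deviations as my starting cutoff.

The same binding could also make mannose-rich GGT1 from one of the lines look galactosylated. If my conclusion rests on such a sample, I'll compare galactosidase, Endo H and mock digests. A drop with galactosidase would point to galactose, a drop with only Endo H would implicate high-mannose glycans, and signal surviving verified digestion would point to something else.

I'll decide lectin by lectin, repeat the check with each new lot, and hold the lysates until each lectin has a control that passes.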